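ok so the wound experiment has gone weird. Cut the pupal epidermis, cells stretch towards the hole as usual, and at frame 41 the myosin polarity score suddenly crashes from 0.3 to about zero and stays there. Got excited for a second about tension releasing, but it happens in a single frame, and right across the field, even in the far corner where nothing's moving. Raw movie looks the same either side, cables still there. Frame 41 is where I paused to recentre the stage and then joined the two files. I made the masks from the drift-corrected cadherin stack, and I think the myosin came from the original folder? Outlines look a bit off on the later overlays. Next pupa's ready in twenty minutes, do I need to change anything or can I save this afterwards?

You can almost certainly save this afterwards, so go ahead with the next pupa. Your drift-corrected masks are probably sitting on uncorrected myosin, and after the stage move they miss the junctions everywhere.

For this run, leave room around the wound, keep acquisition settings fixed and note the frame if you recentre. Keep all the raw files.

Afterwards, apply the cadherin drift correction to the myosin, or register both channels together and remake the masks. Check overlays at frames 40 and 41, then rerun the whole movie, since earlier scores may be slightly off too. If the outlines still miss, look for a dropped or duplicated frame at the join. If they fit but the crash remains, compare focus and exposure between the files.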